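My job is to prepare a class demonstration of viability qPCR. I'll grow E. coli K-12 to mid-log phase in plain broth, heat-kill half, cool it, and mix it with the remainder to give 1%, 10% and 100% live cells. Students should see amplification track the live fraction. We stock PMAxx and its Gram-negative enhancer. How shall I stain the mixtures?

The dye silences DNA in whichever cells it can enter, so this is an indirect readout, and a treatment could shift it without changing survival. Importazole sets such a trap in nuclear import assays, lowering a tagged protein's overall abundance so that the import defect looks too large. The version I know with this dye is that ampicillin plus enhancer can silence living, resistant E. coli.

But that requires survivors that have been treated with something. Mine come straight from plain broth, and the heated half is cooled before they meet it. Drug-free cells tolerate the enhancer.

I'll stain in the ordinary way, with 25 µM PMAxx and 1× enhancer, 10 minutes in darkness and 10 under the lamp on ice. Live, heat-killed and no-template controls will do.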